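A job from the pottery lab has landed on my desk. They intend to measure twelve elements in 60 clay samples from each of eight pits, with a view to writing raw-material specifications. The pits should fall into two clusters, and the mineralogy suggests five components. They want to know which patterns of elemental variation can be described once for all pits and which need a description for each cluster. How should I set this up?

I could run two PCAs and treat anything below .95 congruence as different. But when sharing is partial and noise moderate, exactly shared components fail that test about half the time, even rotated to maximal congruence. I might end up writing two specifications for one pattern. Common and cluster-specific simultaneous component analysis addresses the question directly, so here is my sequence.

1. I'll take five as the total, from the mineralogy. A known total gives the right shared count nearly nine times in ten, whereas a scree-chosen one manages about half. I'll check the cluster count with a scree test on models having nothing in common.
2. I'll standardize the elements pit by pit. Common components get one loading matrix, specific components get one per cluster, and scores stay uncorrelated with unit variance inside each pit.
3. I'll iterate least-squares updates of scores, loadings and pit membership to convergence. To reduce local minima, I'll keep the best run from 25 random partitions plus the all-specific model's partition. Then I'll rotate the common and specific loadings apart from each other.
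4. Leaving the total and cluster count alone, I'll collect explained variance R(s) for one through five specific components and look for the peak of [R(s)−R(s−1)]/[R(s+1)−R(s)]. It compares the gain from the last component freed with the gain from the next.
5. I'll add the all-common fit and draw the complete curve, because that ratio can never choose an endpoint.

The plot matters especially here. Those rates are known for simulated data with dozens of groups, and I have eight pits, so I can't promise the same reliability. I need to see whether my curve really flattens. I also have to remember that two similar mineral patterns can be merged into one common component.

If the curve flattens, I'll describe the components still common at that point once for all pits. If it climbs substantially to the end, I'll keep separate descriptions for the clusters.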